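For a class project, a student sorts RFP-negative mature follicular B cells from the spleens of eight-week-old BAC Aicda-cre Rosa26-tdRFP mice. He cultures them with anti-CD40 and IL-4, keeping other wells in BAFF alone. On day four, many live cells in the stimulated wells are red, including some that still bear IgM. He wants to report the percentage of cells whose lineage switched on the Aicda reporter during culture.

**When can red cells give a false impression of activation?**

In intact mice, developing B cells can acquire the label and retain it as naive cells. The extent varies between laboratories, and staining transitional cells reveals it.

**Does that affect these wells?**

No. He started with mature, unlabeled cells, as his post-sort file can confirm, so the color appeared in culture.

**What should he calculate?**

He should divide live RFP⁺ B cells by all live B cells and compare the two conditions. Red IgM⁺ cells count, and no developmental correction or extra marker is needed.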